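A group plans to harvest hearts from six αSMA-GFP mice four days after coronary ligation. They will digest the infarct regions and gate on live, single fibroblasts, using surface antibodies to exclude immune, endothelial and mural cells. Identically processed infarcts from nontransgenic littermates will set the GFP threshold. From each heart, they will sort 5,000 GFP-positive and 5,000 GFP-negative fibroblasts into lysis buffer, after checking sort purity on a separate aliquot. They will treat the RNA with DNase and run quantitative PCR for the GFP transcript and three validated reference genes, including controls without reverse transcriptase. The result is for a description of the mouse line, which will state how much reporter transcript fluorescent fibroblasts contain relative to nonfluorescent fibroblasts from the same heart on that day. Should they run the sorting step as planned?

Sorting on GFP and then measuring its transcript selects for the expected answer, which would matter if the group were claiming that the reporter faithfully tracks endogenous αSMA. Their statement is narrower. They want to know how much reporter RNA the fluorescent cells contain relative to the nonfluorescent ones, so fluorescence is the right basis for the sort. GFP protein can outlast its message, and newly activated cells can contain message before they glow. Both effects could shrink the ratio, but both are real properties of these populations on day four.

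Could the gate put the wrong cells in the tubes? Infarcts contain autofluorescent material, but identically processed nontransgenic infarcts provide the appropriate background. Excluding immune cells removes macrophages that may have swallowed fluorescent debris, while excluding mural cells removes the most obvious other source of αSMA reporter expression. Singlet gating limits bright cells riding along with dark ones. A few positive cells in the negative tube could still cap a very large ratio, and the planned purity check will show how much room there is for that.

Both fractions come from the same digest, so they experience the same delay, enzymes and temperature, and collection into lysis buffer stops further change. Activated fibroblasts may be larger and contain more RNA, but three validated reference genes make the result interpretable as relative transcript abundance. Transgene DNA is present in both fractions and could inflate the weak signal from the negative cells. DNase treatment and the controls without reverse transcriptase address exactly that. Five thousand cells should be ample for these four targets, and six hearts will show how much the paired ratio varies between animals.

I find nothing here that would make the intended statement misleading. I cannot predict the size of the ratio, and if the negative fraction falls below reliable detection it should be reported as a lower bound. I am confident that the design answers their question, and they should run the sort as planned.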